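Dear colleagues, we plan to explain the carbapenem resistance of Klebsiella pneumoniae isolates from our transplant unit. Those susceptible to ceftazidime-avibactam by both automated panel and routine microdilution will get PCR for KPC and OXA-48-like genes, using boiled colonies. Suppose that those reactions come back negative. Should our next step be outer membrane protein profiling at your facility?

Thank you for asking early. Your shortlist drops one candidate solely because its effect doesn't appear in culture. Enzymes that need a helper substance can be too sluggish to notice where it runs low, and two culture methods may share that deficiency.

The dropped candidate is a metallo-β-lactamase, and its helper is zinc. A few active producers are known to test susceptible at standard media's zinc levels. We might find a missing porin and give it all the blame while a transferable carbapenemase went unrecorded.

Your susceptibility results would leave this class open, so first test the same lysates for NDM, VIM and IMP. For any positive, warn the treating team that the susceptible result is unreliable. Then run the EDTA-modified carbapenem inactivation test. Pursue zinc only if the enzyme is active, and otherwise have the gene sequenced, as it may be truncated.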